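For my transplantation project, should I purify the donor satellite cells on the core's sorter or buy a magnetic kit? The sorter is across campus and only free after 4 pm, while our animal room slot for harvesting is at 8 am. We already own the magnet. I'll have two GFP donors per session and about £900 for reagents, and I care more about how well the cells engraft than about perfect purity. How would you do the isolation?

I'd buy the magnetic kit. You could inject by about noon, whereas sorting means holding the cells or tissue for most of the day. Fresh, gently handled cells suit your priority, and modest fibroblast contamination is usually tolerable.

Assuming your magnet is a Miltenyi, get their mouse Satellite Cell Isolation Kit and matching columns. It depletes unwanted lineages and leaves satellite cells unlabelled. It should be feasible on £900, but get a quote including columns, enzymes and the inhibitors below. For a column-free magnet, use compatible streptavidin particles with biotinylated antibodies against CD31, CD45, CD11b and Sca1.

Digestion itself activates p38 and JNK, which can reduce survival and engraftment, so keep it short and inhibit both. Use 10 µM SB202190 plus 2.5 µM SP600125 from mincing through collection, and one-tenth strength for harvest and washes.

Harvest both donors' hindlimbs at 8 am, trim fat and tendon, and mince. Digest each mouse's muscle in 10 ml of 2 mg/ml collagenase A, 3 mg/ml dispase II, 10 µg/ml DNase I, 0.4 mM CaCl₂ and 5 mM MgCl₂ at 37 °C with gentle shaking. After 20 minutes, let fragments settle, move the supernatant into ice-cold HBSS with 0.2% BSA and inhibitors, and give the fragments 20 minutes in fresh mix. Pass them about ten times through a 20G needle, combine with the supernatant, filter at 70 and then 40 µm, and spin at 500 g. Label cold according to the kit, use one column per donor to limit clogging, and keep the flow-through.

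Pool the cells, keep them on ice and inject within an hour or so, without culturing, since expansion sharply reduces engraftment. Start with 10,000 to 20,000 washed, live cells in 10 to 20 µl per tibialis anterior, injected slowly. Injure recipient muscles the day before with cardiotoxin or barium chloride, with prior irradiation if available and approved. Use immunodeficient or GFP-tolerant compatible hosts, because GFP can provoke rejection, and confirm you have midday animal room access.

Do one pilot with Pax7 staining, comparing viability and yield against DMSO alone, since the gain in your setup is uncertain. Lengthen digestion only if too few cells emerge. Save an aliquot each session so you can express engraftment per satellite cell injected. If purity is poor, add anti-integrin α7 bead selection. The sorter becomes the better choice for very small, precisely defined doses or subpopulations, ideally with a later harvest.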